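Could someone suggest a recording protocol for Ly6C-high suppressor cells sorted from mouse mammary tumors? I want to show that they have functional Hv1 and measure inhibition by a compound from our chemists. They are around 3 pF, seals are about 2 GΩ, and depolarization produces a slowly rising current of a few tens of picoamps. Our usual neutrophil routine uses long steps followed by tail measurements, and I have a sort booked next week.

Use ramps with leak removed from every sweep, and identify the channel by its response to pH and a known inhibitor. Your neutrophil criteria would probably reject good cells. Such small tails are easily contaminated by leak, which moves apparent reversal toward zero. Repeated long depolarizations also appear hard on these monocytic cells, whereas a ramp visits high voltages only briefly.

1. Prepare strongly buffered solutions of impermeant ions, with the pipette at pH 6.2 and the bath at 7.4.
2. Hold at −80 mV. Every 10 to 15 seconds, sweep from −60 to +150 mV over two seconds.
3. Fit I = aV + b between −60 and −30 mV separately for every sweep, checking that this region is straight and below activation. Subtract the line from the whole trace. Your seal alone contributes roughly 70 pA near the top, possibly more than the channel does.
4. Average the corrected current near +145 mV over two or three steady sweeps.
5. Perfuse pH 6.4, 6.2 and 5.7, then restore 7.4. The current should fall and recover, with threshold moving up from around −15 mV by roughly 40 mV per unit. Save step families for measuring thresholds precisely.
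6. Apply your compound at pH 7.4 until the response levels off. Divide by baseline and compare with vehicle at matching times. Use few concentrations if recordings are short.
7. End with 200 µM ClGBI, expecting to lose about three quarters of the current. It washes out slowly, and sensitivity to it is insufficient proof alone.

Keep cells with stable leak and baseline, signal well above subtraction error, and reversible pH dependence. Set cutoffs from your pilot noise, since these expectations come from one tumor model. Slower or shifted gating can look like block on ramps. Granulocytic cells from the same tumor allow a reversal check for drug effects on internal pH, though that evidence is indirect.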